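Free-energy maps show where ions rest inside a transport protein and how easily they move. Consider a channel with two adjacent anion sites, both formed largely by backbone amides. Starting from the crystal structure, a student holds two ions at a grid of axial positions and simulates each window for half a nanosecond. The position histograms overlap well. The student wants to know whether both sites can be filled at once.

Overlap shows only that ion positions were covered. A side chain that never touches an ion can still shift the backbone that coordinates it, as F357 does in CLC-ec1. If it rotates rarely, short windows contain arbitrary rotamer mixtures, and a stable state can vanish from the map. The crystal conformation offers no protection, because the preferred rotamer can change with occupancy.

Begin by plotting the side-chain torsions of every site-lining residue in each window. If one flips rarely or follows occupancy, **compute a separate ion map for each of its rotamers**. Use one dihedral restraint throughout each map, just stiff enough to prevent flips, and run the weighted histogram analysis (WHAM) separately.

Then **compute the torsional free-energy profile at each fixed occupancy**: empty, each site alone, and both filled. Try windows every 10° at 20 kcal/mol/rad², and require runs started from different rotamers to agree. An occupancy stabilized by a rotamer should favor that rotamer in return.

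Report each map as conditional on its rotamer. Their energy zeros are unrelated, so absolute heights cannot be compared between them.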